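Organisms bring their recent past into an experiment, however uniform the experiment is.

Azide slows the movement of particles inside yeast. Added straight to a growing culture, it slows them far more than the same dose given after a sugar-free wash. Stronger acidification is probably responsible, though why washing protects the cells is unknown.

The bacterium Acinetobacter baumannii builds more biofilm on glass when its starter culture has stood still than when it was shaken, even after dilution to equal density. Signals accumulating in the still broth probably prepare it to attach.

In both, a preparatory step helps set the size of the response.

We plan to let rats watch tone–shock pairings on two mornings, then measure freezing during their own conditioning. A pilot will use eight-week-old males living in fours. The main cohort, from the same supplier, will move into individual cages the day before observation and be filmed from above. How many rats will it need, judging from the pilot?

The pilot and the main cohort reach the test by different routes. Since physiological states outlast their causes, an effect measured after one preparation may not hold after another.

| Case | Earlier difference | Later readout |
|---|---|---|
| Yeast | Washed or unwashed | Particle motion |
| Bacteria | Still or shaken | Biofilm |
| Rats | Grouped or alone | Freezing |

The analogy gives no direction, but mice offer one. C57BL/6J observers isolated from 24 hours before observation acquire fear more weakly afterwards, for unknown reasons. If rats do likewise, the pilot could overstate the effect and leave the main study too small.

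Keep both cohorts with familiar cagemates before and between sessions, separating them only for procedures. If individual cages are essential, pilot both kinds of housing, each with observers and with controls that witness tones alone. Then calculate numbers from the effect and scatter under the housing you will actually use.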